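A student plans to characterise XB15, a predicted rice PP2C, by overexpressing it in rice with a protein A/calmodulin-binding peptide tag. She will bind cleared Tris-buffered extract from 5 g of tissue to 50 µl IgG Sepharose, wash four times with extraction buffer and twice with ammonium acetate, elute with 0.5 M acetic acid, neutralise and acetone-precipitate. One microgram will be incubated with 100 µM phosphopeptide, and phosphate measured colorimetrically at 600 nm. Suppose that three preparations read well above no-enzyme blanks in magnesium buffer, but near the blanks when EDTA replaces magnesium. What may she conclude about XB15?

Suppose we credited XB15 and were wrong. What could have slipped past the controls? Phosphate carried in with the protein would beat a no-enzyme blank, but it would also give colour in EDTA. Those wells are near blank, so we can dismiss it.

A rice phosphatase riding on the beads or bait is harder to see, because another PP2C would also need magnesium. How much would we need? Colorimetric detection takes roughly hundreds of picomoles of phosphate, so a vigorous contaminant would probably have to supply around a percent of our microgram, as a rough estimate. It would need to persist through six washes and remain active after acid and acetone in all three preparations. That is possible, but we are specifically enriching an overexpressed protein already predicted to have exactly this activity, making it much the likelier source. Acid and acetone could damage XB15, but that would lower its apparent activity and could not create the signal.

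She may reasonably conclude that affinity-purified XB15 shows magnesium-dependent phosphopeptide phosphatase activity, as expected of a PP2C. A catalytic aspartate mutant purified alongside would make the assignment firmer. The result does not establish its native specific activity or physiological substrate.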